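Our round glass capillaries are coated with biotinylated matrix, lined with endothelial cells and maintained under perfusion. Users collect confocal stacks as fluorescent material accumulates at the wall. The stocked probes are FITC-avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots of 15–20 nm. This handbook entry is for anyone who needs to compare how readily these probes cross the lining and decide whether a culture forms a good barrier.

1. Group the probes by likely pathway, because diameter predicts order only within a group. The proteins pass between cells, while the dots appear to pass through them over a much larger area. Expect resting dot values around four times avidin, with the large protein lowest. Assuming that dots are slowest can put you off by over an order of magnitude.

2. Calibrate in unseeded capillaries. Brightness must be proportional to concentration, and binding capacity must far exceed the delivered tracer, or slopes will mislead.

3. Introduce about 0.1 µM probe in 1% albumin. Sum the luminal fluorescence over a fixed length to obtain I₀. Use the whole stack, since the calculation needs amounts.

4. Every two minutes for about twenty minutes, flush briefly and sum the wall signal I over that length, then restore the probe. Flushing keeps free tracer out of the reading.

5. Compute P = (dI/dt)(d/4)/I₀, where d is the inner diameter. Binding is cumulative, so the slope measures flux, and d/4 is a cylinder's volume-to-area ratio.

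6. Map the signal against cell borders and nuclei to test your grouping. Finish with 10 nM platelet-activating factor, because resting protein deposits are dim. Avidin should trace borders, the large protein should mark three-cell corners, and dots should spread across cell bodies.

7. Remove the cells or run a capillary without biotin to verify capture. Dots held in thin cytoplasm resemble dots beneath it, so label their permeability apparent until then.

8. Stain a matched culture with lectin. A damaged glycocalyx may greatly increase dot passage while barely affecting avidin.

9. Grade the junctions from the two proteins alone. Rapid dot accumulation is no reason to fail a culture.

These expectations rest on one cell type and one dot formulation, without fluid flow across the wall. Repeat steps 6 and 7 whenever cells or coatings change, and do not extend the figures to intact vessels.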